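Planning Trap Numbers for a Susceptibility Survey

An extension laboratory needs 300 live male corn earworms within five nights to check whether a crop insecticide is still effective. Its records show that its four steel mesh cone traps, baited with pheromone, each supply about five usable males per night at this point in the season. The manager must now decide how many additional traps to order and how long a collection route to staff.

The number required is N = M / (d × c), where M is the target, d the number of nights and c the usable nightly catch per trap. The records suggest twelve traps, but this treats c as fixed. Bare steel depresses it, apparently because males find a trap partly by its brightness against the crop.

Improve c before ordering. Cover each cone and collector with separate pieces of white cheesecloth, keeping the moths' way in clear, and renew the cloth as it darkens. Yellow is a reasonable substitute. Wrapped wire may even outperform commercial white nylon, although support for that is thin.

The gain may be less than half again or as much as severalfold, so never budget on the upper end. Pair wrapped and bare traps with matching lures, alternate their positions nightly, and compare both raw counts and shares of each pair's nightly total. Record survival too.

Then measure c for wrapped traps at their working spacing, since ratios between neighbors may not hold for isolated traps. Recalculate N and round up. If c doubled, six traps would suffice.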